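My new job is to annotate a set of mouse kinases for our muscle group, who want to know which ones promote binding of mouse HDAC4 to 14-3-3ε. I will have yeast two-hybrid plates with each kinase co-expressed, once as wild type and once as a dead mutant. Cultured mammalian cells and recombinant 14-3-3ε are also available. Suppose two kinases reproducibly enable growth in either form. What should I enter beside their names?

I will enter "undetermined". Writing "does not phosphorylate HDAC4" would claim something the plates never measure. Human PAK5 supports yeast growth with estrogen receptor α and 14-3-3β even when dead, yet needs its activity to increase that receptor's phosphorylation and pull-down when overexpressed in HEK293 cells. I can't assume that my mouse proteins behave likewise, but I can see that discarding on growth alone can lose a candidate.

A practical way to decide is to move into the mammalian cells. I need HDAC4 with active kinase, HDAC4 with an equal level of dead kinase, and HDAC4 with no added kinase. From each I will immunoprecipitate HDAC4 and take the ratio of phosphoprotein stain to total protein stain, remembering that this can miss a change at a single site. With separate portions of lysate, I will measure how much HDAC4 comes down on immobilized 14-3-3ε.

If the active form gives more binding, the yeast control overlooked an effect of activity. Both kinases stay in the table, and I will schedule the transfections.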